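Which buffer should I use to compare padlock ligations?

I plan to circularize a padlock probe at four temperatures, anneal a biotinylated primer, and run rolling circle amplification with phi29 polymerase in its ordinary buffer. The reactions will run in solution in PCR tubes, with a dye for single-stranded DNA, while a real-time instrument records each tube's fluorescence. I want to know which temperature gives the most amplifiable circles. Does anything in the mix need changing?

Keep your ordinary buffer, and use one master mix for all four conditions.

The time to change it is when you grow products on a flat streptavidin-coated slide and count them individually. There they can spread into dim patches with several peaks, so some are overlooked and others are counted twice. Amplifying with 15% PEG 4000, without compaction oligonucleotides, can give about one bright, round spot per captured circle. Slide users should run a no-PEG well alongside and calibrate before quoting absolute numbers.

Your primer carries biotin, but your products stay in solution and the instrument adds up the light from the whole tube. Nothing has to be recognized as a spot, so spot shape cannot affect the answer. PEG also doesn't appear to improve product number in solution, although that evidence is only preliminary.

Include a no-ligase control and a dilution series of circles, as you would for any bulk assay. Then run the experiment as planned, and choose the temperature whose fluorescence rises fastest above the control.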